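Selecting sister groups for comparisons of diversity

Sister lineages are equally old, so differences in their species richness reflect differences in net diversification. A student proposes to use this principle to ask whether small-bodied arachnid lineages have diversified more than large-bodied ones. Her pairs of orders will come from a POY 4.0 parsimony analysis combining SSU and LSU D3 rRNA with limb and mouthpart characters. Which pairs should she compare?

Before selecting any pairs, she should lock the nucleotide positions that secondary structure can align and restrict direct optimization to the remainder. Every richness contrast depends on a sister relationship. When all positions are free, a different morphological matrix can produce a different alignment and break up a clade of orders, changing the contrasts themselves.

She begins by matching sequences to structural templates and verifying stems through compensatory substitutions. Secure regions are read as prealigned, with gaps forming a fifth state, while each uncertain region becomes an independent unaligned fragment. All changes, including morphological ones, cost one. Separate molecular and morphological searches then show which groups are lost in combination, and a run with an alternative matrix shows which pairs depend on the coding.

At equal costs, the overall procedure gives ordinal relationships that better withstand a change of matrix. It has not been shown to recover the true tree more often. She should draw her pairs from the constrained combined tree and rest her conclusion on those that persist under both matrices.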